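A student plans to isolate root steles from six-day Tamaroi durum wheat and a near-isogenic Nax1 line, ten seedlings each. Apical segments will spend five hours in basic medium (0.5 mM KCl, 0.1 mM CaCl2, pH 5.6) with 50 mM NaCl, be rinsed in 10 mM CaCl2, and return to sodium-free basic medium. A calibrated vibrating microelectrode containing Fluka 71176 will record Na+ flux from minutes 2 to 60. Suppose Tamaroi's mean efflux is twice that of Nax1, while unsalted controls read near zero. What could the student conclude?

This cocktail was designed for intracellular use, where potassium is abundant and free calcium is scarce. It favours sodium over potassium by roughly a hundredfold or more, so salt-induced potassium leakage would have to dwarf sodium efflux to create your difference. That is unlikely in freshly sodium-loaded tissue.

Calcium is the more serious interferent, and your bath contains it, so calibration must use that background at low sodium. Calcium leaving the walls after the rinse could mimic efflux, but it should also do so in unsalted steles. Provided those controls received the same rinse, their near-zero readings argue strongly against it.

Washout measurements on intact roots also rely on the rinse clearing extracellular sodium, whereas cut steles have open vessels that could retain some. This matters mainly in the first minutes, and near-isogenic steles are unlikely to differ twofold in trapped solution. Check that the gap persists beyond roughly 20 minutes.

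The student can reasonably conclude that salt-loaded Tamaroi steles release about twice as much net sodium under these conditions, consistent with Nax1 reducing xylem loading or increasing retrieval. Attributing this specifically to SOS1 activity would require further evidence, including sodium contents to show that both lines started equally loaded.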